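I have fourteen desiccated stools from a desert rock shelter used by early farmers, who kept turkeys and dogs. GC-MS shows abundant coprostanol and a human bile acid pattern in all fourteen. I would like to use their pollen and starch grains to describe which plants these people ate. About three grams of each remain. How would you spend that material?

Spend the first portion on host DNA. A stool with convincingly human lipids can be dominated by dog DNA, and a dog fed on scraps would pass crop remains too. You could end up describing its menu. Nobody knows how often this happens, so test all fourteen.

1. Take about 0.25 g from each core. Bead beat for 15 minutes and digest overnight with proteinase K at 35°C.
2. Centrifuge in binding buffer at 4°C for 6–24 hours until clear, then purify on silica.
3. Shotgun sequence roughly 2–4 million reads. Deduplicate those of at least 24 bases and assign them by lowest common ancestor against a broad database including human, dog and turkey.
4. Report dog reads (D), human reads (H) and D/(D+H). There is no validated cutoff, so compare with blanks, shelter sediment and securely attributed stools.
5. Look for short fragments and terminal C-to-T damage, and consider eaten dog meat or later contamination.

Build the plant list from stools where lipids and authenticated DNA both indicate people. List those dominated by dog DNA separately as possibly canine.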